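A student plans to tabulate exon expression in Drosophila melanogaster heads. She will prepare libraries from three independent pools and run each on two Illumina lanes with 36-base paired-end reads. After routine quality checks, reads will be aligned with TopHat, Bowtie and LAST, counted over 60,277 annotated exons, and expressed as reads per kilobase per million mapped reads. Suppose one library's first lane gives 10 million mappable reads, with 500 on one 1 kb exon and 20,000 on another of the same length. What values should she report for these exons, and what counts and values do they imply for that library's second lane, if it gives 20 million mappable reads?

She should report 50 RPKM for the first exon and 2,000 RPKM for the second. In the second lane, she should expect about 1,000 and 40,000 reads, giving the same values of about 50 and 2,000 RPKM.

RPKM is the read count divided by the exon length in kilobases and by the mapped reads in millions. For the first lane, this gives 500 / (1 × 10) = 50 and 20,000 / (1 × 10) = 2,000. The second lane samples the same library twice as deeply, so the expected counts double along with the denominator: 1,000 / (1 × 20) = 50 and 40,000 / (1 × 20) = 2,000.

One scaling factor per lane would be inadequate if a lane treated abundant and rare transcripts differently. However, the steps most likely to distort representation, such as RNA selection, reverse transcription and library PCR, happened before the library was divided, so both lanes share their effects. On the flow cell, each fragment forms a cluster essentially independently of how many others have the same sequence, and there is no exon-specific probe to saturate, as there is on a microarray. Even the more abundant exon accounts for only 0.2% of the reads. For lanes that pass routine quality checks, proportional scaling is therefore appropriate.

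The observed counts will differ a little through random sampling. The Poisson standard deviation is the square root of the count, which is roughly 4.5% at 500 reads and 0.7% at 20,000, falling to roughly 3.2% and 0.5% in the deeper lane. Second-lane values of 48 and 2,015 RPKM, for example, would be unremarkable.

She can sum the two lanes' counts for each library, calculate RPKM from the combined mapped total, and tabulate the mean and spread across the three independent pools.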